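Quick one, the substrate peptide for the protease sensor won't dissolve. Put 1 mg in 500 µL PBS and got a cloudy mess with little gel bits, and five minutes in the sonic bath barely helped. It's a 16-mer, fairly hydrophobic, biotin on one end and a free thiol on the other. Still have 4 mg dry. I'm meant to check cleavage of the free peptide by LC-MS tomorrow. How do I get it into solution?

Dissolve it in neat DMSO first, then dilute into buffer. Try about 0.5 mg of the dry peptide in 50 µL, roughly 5 mM. Add that to your assay buffer while vortexing, aiming for 10 to 20 µM, which is plenty for LC-MS and keeps DMSO below 0.5%.

DMSO slowly oxidizes thiols, so make the stock fresh or use DMF. Include 0.5 mM neutralized TCEP in the buffer if your protease tolerates it.

If the stock stays cloudy, dissolve another portion in HFIP in the hood, dry it under nitrogen, and retry DMSO. If it precipitates on dilution, drop to 2 to 5 µM.

Spin a trial dilution today and inject the supernatant. Tomorrow, use low-bind tubes and a no-enzyme control, since sticking can masquerade as cleavage.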